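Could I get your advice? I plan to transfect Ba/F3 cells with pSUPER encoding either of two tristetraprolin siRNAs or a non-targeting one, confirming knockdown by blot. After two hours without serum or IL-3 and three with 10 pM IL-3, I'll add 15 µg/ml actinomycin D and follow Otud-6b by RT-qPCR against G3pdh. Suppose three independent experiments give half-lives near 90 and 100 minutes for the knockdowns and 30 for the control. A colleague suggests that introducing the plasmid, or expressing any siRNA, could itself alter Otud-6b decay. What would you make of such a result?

Let's follow the message. IL-3 induces it, actinomycin D stops its synthesis, and we measure what remains against G3pdh. Each curve is scaled to its own starting point, so different induction levels do not themselves change the half-life.

Could transfection or siRNA expression alter decay along the way? Both can stress cells, but our non-targeting control receives the same treatment. To explain the result, a nonspecific effect would have to triple the half-life with two different targeting sequences while sparing that control. Two matching off-target effects are similarly unlikely, especially with knockdown confirmed.

Next we extract RNA from all the cells, including any untransfected ones. Their message still decays quickly, which would make us underestimate stabilisation. Finally we divide by G3pdh, which corrects for recovery. Its half-life is normally many hours, so its own decay is far too slow to turn 30 minutes into 95.

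We should therefore conclude that tristetraprolin promotes Otud-6b mRNA decay under these conditions, with knockdown slowing decay about threefold. Your colleague's concern is already covered by the non-targeting control. Whether tristetraprolin acts by binding this message directly is a separate question.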